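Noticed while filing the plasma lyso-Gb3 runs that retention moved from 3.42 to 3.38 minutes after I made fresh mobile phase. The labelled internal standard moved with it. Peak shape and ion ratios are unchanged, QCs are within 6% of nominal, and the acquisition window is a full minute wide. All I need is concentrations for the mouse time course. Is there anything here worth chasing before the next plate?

No, there's nothing here to chase, so go ahead with the next plate. A shift of 0.04 minutes is about 1%, which is ordinary after making fresh mobile phase. A tiny difference in organic content or acid concentration is enough to cause it.

The internal standard moving with the analyte, together with unchanged ion ratios and peak shape, tells you that you're still measuring the same compound. QCs within 6% are comfortably inside the usual 15% limit, so the concentrations stand and you can combine runs from before and after the change in your time course.

Leave the acquisition window as it is, equilibrate as usual, and note the new mobile phase batch in the run log. I'd only look again if retention started drifting steadily within a run or the QCs began trending towards their limits.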